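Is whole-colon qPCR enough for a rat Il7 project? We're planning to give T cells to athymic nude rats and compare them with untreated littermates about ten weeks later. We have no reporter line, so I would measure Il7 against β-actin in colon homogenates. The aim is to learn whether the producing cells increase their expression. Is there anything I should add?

Add histology and two more validated references, because a homogenate ratio cannot establish expression per cell. In Rag1-deficient C57BL/6 mice with commensal flora, T cells thin the colon wall and reduce intestinal Il7 reporter light, while colonic Il7/β-actin climbs a little. That rests on one reporter line and one reference gene, and results vary by lab. In rats, treat it as something to check for.

Take neighboring segments from each animal at one endpoint. Report relative mRNA beside wall thickness and Ki67-positive fraction, and discard β-actin if it alone gives a rise. Without a reporter, you cannot test the disagreement with light.

As for why it happens, loss of IL-7-producing epithelium probably explains the dimming, though that link is unproven. The mRNA rise is unsettled. T cells might consume IL-7 and ease its repression of its own gene, shorter crypts might enrich for Il7-rich cells, or β-actin might shift.

You needn't resolve that to proceed. For your per-cell question, try nascent Il7 RNA in matched, sorted producers, and describe that approach as not yet validated here.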